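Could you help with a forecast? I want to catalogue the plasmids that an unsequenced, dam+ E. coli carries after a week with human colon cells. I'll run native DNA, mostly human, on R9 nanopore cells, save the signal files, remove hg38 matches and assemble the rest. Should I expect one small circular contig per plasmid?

Your reads qualify as bacterial merely by surviving a cleanup, and whatever else survives gets credited to the target. Biochemists meet this when purified protein still holds ATP, probably from the cells that made it, so that binding of added ATP reads high.

Here the survivors include human repeats that fail to align. Expect some to assemble into false plasmids, lengthening your catalogue, while real plasmids may tangle with the chromosome.

Ask each unaligned read for positive evidence too. Dam 6-methyladenine can be called reliably without your strain's sequence, so basecall for it and preserve the modification tags. Start by requiring three confidently called Dam sites, at least half methylated, and adjust until almost no human reads pass. Assemble that selection, then search the rejects and use PCR before declaring any small plasmid absent.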